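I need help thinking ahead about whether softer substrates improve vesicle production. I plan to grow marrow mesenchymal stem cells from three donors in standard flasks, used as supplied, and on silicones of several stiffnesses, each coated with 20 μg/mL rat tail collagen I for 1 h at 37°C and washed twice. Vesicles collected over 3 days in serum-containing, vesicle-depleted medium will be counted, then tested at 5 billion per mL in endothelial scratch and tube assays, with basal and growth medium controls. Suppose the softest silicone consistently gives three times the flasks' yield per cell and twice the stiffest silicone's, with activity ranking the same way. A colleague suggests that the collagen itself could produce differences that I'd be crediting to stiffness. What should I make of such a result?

The obvious reading is that softer substrates give more vesicles per cell and, since you test equal particle concentrations, more active ones.

Your colleague has a point about the flasks. They are uncoated plastic, so comparing them with coated silicone changes collagen, material and stiffness together, and you cannot credit the whole threefold gain to softness. A collagen-coated flask would show how much the coating contributes.

However, your softest and stiffest silicones receive the same coating and still differ twofold. For collagen to explain that, it would have to deposit very differently on chemically similar surfaces treated identically, and by enough to shift both yield and activity. Modest differences in coverage are possible, but they are an unlikely source of such an effect, especially when serum and the cells themselves add adhesive proteins to every surface over three days.

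The stiffness reading holds on the strength of the silicone series. If it is consistent across your three donors, report that the softest silicone doubles yield over the stiffest and gives more active vesicles, and describe the threefold figure as the overall gain over standard flask culture.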